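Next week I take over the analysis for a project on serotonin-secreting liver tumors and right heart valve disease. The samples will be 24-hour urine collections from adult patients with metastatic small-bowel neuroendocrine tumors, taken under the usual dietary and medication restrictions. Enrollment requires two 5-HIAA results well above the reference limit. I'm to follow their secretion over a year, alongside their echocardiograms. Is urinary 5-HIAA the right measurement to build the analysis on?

These numbers arise because the body breaks serotonin down to 5-HIAA and excretes it, so a full day's urine reflects whole-body serotonin turnover.

I know of a setting where that readout can miss something. In mice with engineered serotonin-secreting liver tumors, 5-HIAA can resemble control values while the right heart valves enlarge. Results vary by lab, so with such a model I'd measure urinary serotonin too and check which marker separated the animals from shams.

My samples, though, come from patients, for whom urinary 5-HIAA remains the standard. Each person will also have two clearly raised results before entry, so I already know that the marker registers their disease. The mouse finding gives me no reason to replace it.

What I need is the ordinary care. I'll confirm that collections are complete and that the food and medication instructions were followed. I'll multiply concentration by 24-hour volume to get daily excretion, and compare that with the reference limit and each patient's baseline. The echocardiograms will tell me about the valves, and I'll follow secretion with 5-HIAA as planned.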